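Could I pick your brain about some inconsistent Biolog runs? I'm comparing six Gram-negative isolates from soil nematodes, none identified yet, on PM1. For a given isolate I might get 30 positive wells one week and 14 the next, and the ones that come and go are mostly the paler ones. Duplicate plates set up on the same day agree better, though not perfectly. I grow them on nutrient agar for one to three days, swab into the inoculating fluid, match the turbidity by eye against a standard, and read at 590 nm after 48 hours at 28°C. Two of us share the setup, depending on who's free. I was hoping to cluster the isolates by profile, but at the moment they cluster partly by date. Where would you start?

Start with the inoculum, since differences in culture age and density readily push pale wells across a cutoff.

- Fix the culture age at one time that suits all six, say 48 hours, starting from frozen stocks. Check for mixed colony types.
- Measure turbidity, aiming for 85% transmittance (about OD 0.07) in the final suspension. Agree on one swabbing method, and avoid carrying over agar.
- Keep plates in a humid box, and add a 72 hour read to catch slow wells.
- Run all six together on three separate days. Subtract A1, divide by each plate's mean signal, and cluster on the continuous values.

First, have both of you set up one isolate from one-day and three-day cultures to separate age from operator effects. If date still dominates afterward, adjust for it as a batch effect or cluster on only the reproducible wells.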